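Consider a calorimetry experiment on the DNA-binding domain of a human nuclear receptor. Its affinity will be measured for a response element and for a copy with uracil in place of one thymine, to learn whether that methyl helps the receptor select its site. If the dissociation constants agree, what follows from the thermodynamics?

Each Kd reflects total binding energy, so RT ln[Kd(U)/Kd(T)] sums the lost methyl contribution and any other changes. A zero sum doesn't require zero terms. Therefore also measure C:G and 5-methyl-C:G duplexes together: a clearly positive RT ln[Kd(C)/Kd(5-methyl-C)] reveals methyl sensitivity. DNase I footprints, with and without protein, offer a way to spot rearrangement.

The known case is one position in phage 933W repressor's operator, where the first ratio is near one despite a transformed footprint, while the second is about five or more. For this receptor, obtain both ratios before dismissing the methyl.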